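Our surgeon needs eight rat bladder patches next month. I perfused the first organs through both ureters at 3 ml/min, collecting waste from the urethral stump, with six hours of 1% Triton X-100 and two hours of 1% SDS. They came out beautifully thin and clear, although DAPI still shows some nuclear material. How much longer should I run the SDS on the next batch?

Simply prescribing more SDS would mistake a drainage problem for insufficient exposure, removing little extra DNA while sacrificing more glycosaminoglycan. Thin walls with lingering nuclei suggest that your bladders filled, which can cost half their collagen and double or triple the remaining DNA.

For the next batch, keep your timings and trim away each apex before connecting the ureters. Liquid should pour freely from that hole, so open it further if the bladder rounds up. Confirm the diagnosis by checking nuclei, DNA, thickness and matrix content beside an unprocessed bladder.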